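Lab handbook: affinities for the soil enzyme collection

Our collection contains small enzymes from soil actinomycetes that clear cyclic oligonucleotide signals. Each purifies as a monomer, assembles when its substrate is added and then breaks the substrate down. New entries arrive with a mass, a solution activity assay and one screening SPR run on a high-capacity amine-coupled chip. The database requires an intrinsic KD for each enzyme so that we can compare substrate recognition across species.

Do not enter the screening value. Adjacent molecules on a full chip can assemble and cleave the substrate, and product release is fitted as dissociation. Tight binders can look weaker by an order of magnitude or more. The essential task is to thin the surface until the KD levels off.

1. Obtain a cleavage-resistant analogue, incubate it with the enzyme and confirm by HPLC that it survives. Choose full 2′-fluoro substitution where the 2′-OH is the nucleophile. This provides a measure of binding without catalysis.
2. Couple about six twofold enzyme dilutions spanning 1 µM to 30 nM, because wider spacing hinders assembly.
3. Calculate Rmax = immobilised RU × ligand mass/protein mass to make sure each surface is readable. For example, 200 RU of a 20 kDa protein gives at most 13 RU with a 1.3 kDa ligand.
4. Run substrate and analogue on every surface so that they share the same conditions. For nanomolar affinities, begin with single-cycle kinetics, threefold steps across 0.1 to 200 nM, 120 s injections and 600 s dissociation.
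5. Plot each 1:1 KD against immobilised RU. A decrease at lower loading for the substrate alone points to turnover. If the analogue moves too, examine avidity and mass transport.
6. Record the substrate's low-density plateau, where turnover contributes least, and confirm agreement with the analogue. If signal fails first, record an upper bound and list the analogue as a surrogate, since its chemistry may affect binding.
7. Repeat with enzyme tethered by a single biotin on the stacking face opposite the pocket. This should obstruct assembly and so gives an independent check.

Use the analogue for mutant comparisons, because substrate values mix binding with catalysis. Dilution will not help if an enzyme proves to be an active monomer or permanent dimer. Support for this procedure is narrow and indirect, so run the controls for every entry and never borrow another enzyme's correction factor.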